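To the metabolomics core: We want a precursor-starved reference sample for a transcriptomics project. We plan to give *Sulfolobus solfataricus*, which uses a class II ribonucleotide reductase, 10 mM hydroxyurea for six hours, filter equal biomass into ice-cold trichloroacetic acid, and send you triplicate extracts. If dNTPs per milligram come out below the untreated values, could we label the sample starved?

Reply: Nucleotide turnover during handling is the usual concern, but your cold acid quench covers that. We would look instead at inferring supply from the size of a stock. A stock grows when withdrawals slow, yet seems to shrink when empty containers are counted with full ones.

Hydroxyurea slows replication here while apparently sparing the reductase, and it kills cells, which lose their nucleotides but still add weight. You could therefore label a well-supplied culture starved.

Expect dATP, dGTP and dTTP to rise two- to threefold relative to total NTPs, probably through reduced use, while dCTP may halve. Findings differ among labs, so check this in your cultures.

Please include a milder dose and send viability and intact cell counts. We will measure all four dNTPs and all four NTPs. If summed NTPs track intact cell number, we will compare dNTP/NTP ratios, and otherwise amounts per intact cell. Use the label only if several dNTPs still fall markedly.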